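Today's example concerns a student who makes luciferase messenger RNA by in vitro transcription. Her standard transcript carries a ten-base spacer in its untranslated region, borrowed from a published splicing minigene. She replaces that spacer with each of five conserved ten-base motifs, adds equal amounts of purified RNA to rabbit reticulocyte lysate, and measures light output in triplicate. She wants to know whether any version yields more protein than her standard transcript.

Most people would compare each version with the standard, and here they would be right. A borrowed spacer causes trouble when it sits between competing splice sites, where an unnoticed intronic element can suppress the proximal site and make equally active candidates look inert. You would then need several unrelated, screened controls. But her RNA goes straight into a translation lysate, so no splice site is ever chosen. Divide each version's mean signal by the standard's mean, and test the differences across replicates, allowing for five comparisons.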